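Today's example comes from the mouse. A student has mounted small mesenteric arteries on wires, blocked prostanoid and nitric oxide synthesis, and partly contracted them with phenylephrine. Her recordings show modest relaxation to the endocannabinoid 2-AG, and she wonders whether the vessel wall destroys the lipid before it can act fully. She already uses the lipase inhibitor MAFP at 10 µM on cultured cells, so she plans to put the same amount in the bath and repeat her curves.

Notice that her 10 µM comes from cell culture, where nobody needed an artery to stay contracted. In rat mesenteric arteries, MAFP above roughly 30 nM may cause relaxation on its own, and she is proposing about 300 times that. If her vessels slacken, she could credit 2-AG with the inhibitor's work. Extra phenylephrine might bring the tension back, but the second drug effect would still be there.

What should she do? She should begin at 30 nM and wait 40 minutes. MAFP binds covalently, so inhibition builds with time, and this exposure is enough to enhance 2-AG responses in the rat. Because MAFP hits other hydrolases, she should also try the more selective monoacylglycerol lipase inhibitor JZL184, at 300 nM for the same period.

Now, those ceilings are thinly documented even in rats, and mice may differ. Her first experiment is therefore inhibitor against vehicle in contracted vessels, with no 2-AG, for as long as a whole curve takes. If the inhibitor costs her tone, she goes lower.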